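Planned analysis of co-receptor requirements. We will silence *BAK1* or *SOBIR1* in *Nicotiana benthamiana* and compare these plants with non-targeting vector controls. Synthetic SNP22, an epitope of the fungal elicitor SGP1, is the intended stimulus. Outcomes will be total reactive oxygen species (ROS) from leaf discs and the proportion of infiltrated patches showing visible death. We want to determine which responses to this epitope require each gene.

First secure a form of SNP22 that kills control plants, because silencing cannot remove a response that the controls lack. The free peptide triggers ROS but no obvious death, while its His-tagged maltose-binding protein fusion kills visibly. With peptide alone, every group could stay green, telling us nothing about either gene's role in death.

In vector controls, we will infiltrate peptide at 1, 10 and 50 µM alongside full-length SGP1 and a solvent-matched inactive peptide. Unless the peptide kills specifically, we will then test the same residues as the fusion at 1 µM, paired with identically purified carrier. That pairing will be repeated in every silenced group, with knockdown verified and plants treated as replicates.

Reduced death will count as evidence of a requirement only when the fusion kills control plants and the carrier does not. The conclusion will apply to fusion-triggered death, since activity without the carrier would remain unproven. Provided only the fusion kills, we will test each gene's role in death with the fusion and its role in ROS with free SNP22.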